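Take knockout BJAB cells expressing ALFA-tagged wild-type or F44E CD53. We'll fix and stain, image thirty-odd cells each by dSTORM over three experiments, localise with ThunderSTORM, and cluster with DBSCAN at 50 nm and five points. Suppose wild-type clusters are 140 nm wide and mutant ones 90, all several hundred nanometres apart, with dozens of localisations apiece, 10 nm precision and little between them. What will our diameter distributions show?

Our distributions will show a clear shift towards smaller clusters in F44E, with wild type centred near 140 nm and the mutant near 90 nm. The tails may overlap, but the difference of about 50 nm should be evident in the per-cell medians across all three experiments.

Could our fixed DBSCAN settings dictate those sizes? They would have to merge neighbouring clusters, break up single ones or attach background points to their edges. Gaps of several hundred nanometres are far beyond the 50 nm search radius, and there are too few intervening points to bridge them or enlarge the outlines much. Fragmentation is also unlikely. If we take 40 localisations spread over a 140 nm disc, we get roughly 20 within the search radius of a central point and roughly eight for one at the edge, both above our threshold of five. The same number in a 90 nm disc passes more easily still. We should therefore recover both kinds of cluster essentially whole, with diameters set by the spread of their points.

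Our 10 nm precision will blur the edges slightly, while finite sampling tends to pull the outlines inward. The exact values will depend a little on how we define diameter, but these effects are small beside the difference between genotypes. We will see mutant clusters about two-thirds as wide as wild-type ones.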